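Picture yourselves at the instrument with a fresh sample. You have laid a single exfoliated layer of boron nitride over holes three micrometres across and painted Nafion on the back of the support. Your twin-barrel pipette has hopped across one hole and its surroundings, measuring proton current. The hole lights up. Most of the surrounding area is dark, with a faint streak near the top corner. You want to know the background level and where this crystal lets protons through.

You could average everything outside the hole, but that streak would inflate your background. You could erase it as a leak, but you might be erasing part of your answer.

Think of a ruck in a carpet, with a tunnel underneath. A wrinkle in the crystal has one too. If it opens onto a hole, protons can cross the sheet above solid support and move along to the Nafion. We think trapped water carries them. That is an inference, and sightings are few, so you must check whether it applies here.

First, verify the layer count under the streak. A monolayer conducts readily, but by four layers you should expect nothing. Check too that thick boron nitride is silent and bare Nafion gives far more current.

Second, collect height and adhesion images with an atomic force microscope. Do it on the coated sample, because coating makes wrinkles. You are hunting ridges a few nanometres tall and tens across. And scan wide! Your streak may lead to the hole next door.

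Third, let the current settle. From a half-second dwell, average the last tenth of a second. Make sure the current between the barrels shows similar wetting on bright and dark pixels.

Fourth, and this matters most, lay one map on the other. Does the streak follow a ridge all the way to a hole? Then you have support for real transport. It will look broader than the ridge, because the meniscus sets its width. If there is no connection, go looking for damage or leakage.

Fifth, choose flat supported ground, away from ridges and rims, as your background. Expect about ten femtoamps.

Finally, make five histograms of log current: flat support, supported wrinkles, and then wrinkles, rims and featureless crystal over the hole. Wrinkles there may be several times brighter than their surroundings. Strain appears to ease the crossing, so brightness alone does not prove a defect.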